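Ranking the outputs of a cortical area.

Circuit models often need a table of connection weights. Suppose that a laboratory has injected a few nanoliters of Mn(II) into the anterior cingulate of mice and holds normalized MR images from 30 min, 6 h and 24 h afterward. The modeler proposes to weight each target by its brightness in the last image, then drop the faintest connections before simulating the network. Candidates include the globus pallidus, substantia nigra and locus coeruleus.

Such a table could discard a real brainstem connection. Manganese moves about 5 mm/h, so remote targets need no overnight wait. The locus coeruleus brightens within 6 h and subsides as the cortex clears, whereas the less distant pallidum and nigra keep accumulating label, perhaps by way of the striatum.

Instead, tabulate 100 × (S(t)/S(30 min) − 1) at both delays, with S the regional mean. Retain targets enhanced at either time, and flag late risers as possibly relayed. Timing is only suggestive, so confirm direct connections with an anatomical tracer before assigning weights.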